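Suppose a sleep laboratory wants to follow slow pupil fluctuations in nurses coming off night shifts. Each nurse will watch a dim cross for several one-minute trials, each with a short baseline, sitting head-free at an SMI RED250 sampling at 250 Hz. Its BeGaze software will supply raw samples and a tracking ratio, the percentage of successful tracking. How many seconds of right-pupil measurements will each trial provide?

A trial lasting T seconds should yield 250T samples. Only the V samples with positive diameter and no blink label are usable, so usable time is V/250 and coverage is V/(250T).

The ratio also credits the B blink-labeled samples, so ratio times T overshoots by roughly B/250 seconds. In head-free RED250 recordings, B includes long gaps, and a near-perfect trial can lack about a third of one eye's signal.

Therefore, compute right-eye coverage and blink lengths for every trial and baseline. If long gaps appear, reject trials with blinks beyond the serviceable, though not proven optimal, limits of 5,000 ms, or 500 ms in baselines. Report V/250.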